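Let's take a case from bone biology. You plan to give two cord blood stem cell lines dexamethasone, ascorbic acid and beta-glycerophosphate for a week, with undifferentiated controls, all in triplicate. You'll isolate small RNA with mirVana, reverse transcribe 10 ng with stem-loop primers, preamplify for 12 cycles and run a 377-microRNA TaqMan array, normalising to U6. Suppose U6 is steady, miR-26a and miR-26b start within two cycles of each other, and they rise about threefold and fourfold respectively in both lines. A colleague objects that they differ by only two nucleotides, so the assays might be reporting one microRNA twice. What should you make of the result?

We can ask how much cross-reaction the objection requires. With comparable assay efficiencies, signals within two cycles differ by no more than about fourfold. For the weaker to be merely an echo of the stronger, its assay would have to detect the wrong microRNA with roughly 25% efficiency or more.

These assays discriminate at two steps. The stem-loop primer reads the 3′ end during reverse transcription, and the PCR primer and probe then read the sequence again. Since miR-26a and miR-26b differ both internally and at the 3′ end, we would expect cross-detection of roughly a few percent at most, well short of what is needed. Preamplification also uses sequence-specific primers and is unlikely to close that gap.

With U6 steady and both lines agreeing, we can take the result at face value. Both microRNAs are expressed and both rise during the week of osteogenic induction, miR-26a about threefold and miR-26b about fourfold.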